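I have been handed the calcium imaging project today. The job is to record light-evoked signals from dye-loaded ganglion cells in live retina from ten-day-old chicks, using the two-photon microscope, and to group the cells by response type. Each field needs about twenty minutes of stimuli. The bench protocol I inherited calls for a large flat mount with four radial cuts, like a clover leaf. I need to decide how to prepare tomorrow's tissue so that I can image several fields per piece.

The microscope changes the readout, but this is still living chick retina. Corners and small injuries tend to start spreading depression, a depolarising wave that covers a few millimetres per minute. A clover leaf is full of corners, and imaging far from them will not protect me. A wave could cause a large calcium rise followed by suppressed responses, which I might misread as cell types.

My priority is therefore a rounded piece that has never folded, even if it gives me fewer fields. I will skip the radial cuts and draw the orientation.

1. I will dissect under infrared in oxygenated, high-magnesium Ringer, opening the eye with minimal cuts, halving it dorsoventrally and clearing the vitreous.
2. I will take a central dorsal slab about 4 mm square, away from the pecten, optic disc and area centralis.
3. I will flatten it ganglion-cell-side down on filter paper, blotting briefly from beneath and noting any folds. After peeling off the sclera, choroid and pigment epithelium, I will resubmerge and free it.
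4. From the part that never folded, I will cut 2–3 mm or less and round every corner. A biopsy punch is tempting, but it is untested here and might crush the rim.
5. I will move the piece on a spoon, steadying its margin with forceps, and then trim away the gripped tissue in a smooth curve.
6. I will load the dye as gently as possible and mount the ganglion cells facing the objective, keeping the tissue wet. I will allow about 30 minutes to settle and perfuse with normal-magnesium Ringer at 37 °C.

Rounding is supported by practical observation in electrode work, and I do not know how much it contributes by itself. I will repeat a test flash in every field and watch for a milky front or a sweeping rise in fluorescence. If I see either, I will look for a corner, fold or grip mark at its source and fix that in the next piece.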